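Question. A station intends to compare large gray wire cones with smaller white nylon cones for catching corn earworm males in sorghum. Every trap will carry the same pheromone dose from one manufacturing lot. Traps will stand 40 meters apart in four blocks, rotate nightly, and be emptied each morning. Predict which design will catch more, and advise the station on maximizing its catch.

Model answer. Unequal bait is the obvious worry, but a common dose and lot remove it. The designs do, however, differ in lightness as well as size. Wherever vision helps an animal finish a search begun by smell, a small, conspicuous object may be found more readily than a large, dull one.

Here the nylon stands out against sorghum and the wire does not. That favors the nylon, possibly by more than twofold, although bare wire comes out ahead in some settings. It would be a mistake to infer that large cones are badly shaped and should be retired.

Corn earworm males appear to use brightness contrast at night, so the station should add wire traps with both cone and collector wrapped in white cheesecloth, leaving the entrances and funnels unobstructed. These should outcatch bare wire, by a margin that cannot be predicted, and limited evidence suggests that they may beat nylon too. Rotate all three designs through every position, and judge them by their shares of each night's block total alongside the raw counts.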